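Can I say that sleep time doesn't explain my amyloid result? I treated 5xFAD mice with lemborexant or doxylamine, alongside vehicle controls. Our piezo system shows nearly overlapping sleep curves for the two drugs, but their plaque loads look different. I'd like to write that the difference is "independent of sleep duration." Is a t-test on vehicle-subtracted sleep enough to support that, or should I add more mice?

Neither would support it. Piezo scoring relies on stillness and regular breathing, so a mouse that is awake but sedated can pass as asleep. That error varies by drug, and more mice would only estimate the biased value more precisely. Your doxylamine group may simply have slept less. The direct evidence is thin and concerns doxepin, but another sedating antihistamine deserves the same check.

Implant a subset for EEG/EMG and record in the piezo cages under all three treatments, keeping your doses and dosing hour. Use washout and balanced order if you cross over. Tally wake, NREM and REM hourly, then by light and dark phase. Piezo minus EEG sleep gives each treatment's bias. Subtract (drug bias − vehicle bias) from the piezo gain to get the real gain.

Above all, compare the drugs on EEG total and NREM sleep. The confidence intervals must rule out gaps that are substantial beside the gain, or the doses need resetting by EEG.

Until then, write: "Plaque load differed despite similar piezo estimates. Differences in sleep duration, architecture or sleep-independent actions could be responsible."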